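Why would a stronger signal give fewer usable cells? Lung organoids pushed toward a gas-exchanging cell type by both a drug and withdrawal of growth factors show strong markers, but can become unhealthy and hard to separate intact. The reason is unknown. The drug alone leaves them growing.

Likewise, a heat-activated gene synchronizes DNA replication in fly salivary glands better at 35 °C than at 37 °C, probably because the hotter pulse stalls transcription and recovery is uneven. In each, extra force spoils the wanted product.

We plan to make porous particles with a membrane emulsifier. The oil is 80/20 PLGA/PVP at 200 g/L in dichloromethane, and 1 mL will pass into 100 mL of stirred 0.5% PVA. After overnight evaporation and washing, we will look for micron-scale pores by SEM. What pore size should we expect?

The forceful setting here is a bath large enough to dissolve nearly all the solvent. Rapid hardening is our hotter pulse, and may arrest PVP domains while they are tiny. Suspect submicron pores, for which the membrane could be wrongly blamed. Unlike the biological examples, we ease the treatment by adding more of something, namely oil.

With a homogenizer, this blend gives submicron pores at 1% oil to water, micron-scale pores at 2–2.5%, and small ones or none from 3%. The window sits above solvent saturation, roughly 1–1.5%. Different mixing may shift it, so locate it on this instrument:

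1. Prepare four identical 100 mL baths.
2. Deliver 1.5, 2, 2.5 and 3 mL of oil.
3. Evaporate, freeze-dry and wash all alike.
4. Image several particles from each, and adopt the ratio giving micron-scale pores.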